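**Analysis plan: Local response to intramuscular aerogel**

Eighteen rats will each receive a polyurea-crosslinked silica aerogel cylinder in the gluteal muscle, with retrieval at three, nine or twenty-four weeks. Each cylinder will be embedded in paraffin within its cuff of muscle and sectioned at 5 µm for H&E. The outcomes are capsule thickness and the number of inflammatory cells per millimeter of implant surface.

The default would be to mount sections on Superfrost, silane or poly-L-lysine slides. However, this aerogel, although intact after processing and cutting, readily separates from them early in staining. That would leave an empty space and could remove the cells we intend to count.

We will instead use egg albumin-coated glass to retain the cylinder through H&E and coverslipping. Because supporting evidence is slight, we will verify retention on a trial section first. Surface counts will come from intact interfaces, and no gap alone will be interpreted as resorption.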